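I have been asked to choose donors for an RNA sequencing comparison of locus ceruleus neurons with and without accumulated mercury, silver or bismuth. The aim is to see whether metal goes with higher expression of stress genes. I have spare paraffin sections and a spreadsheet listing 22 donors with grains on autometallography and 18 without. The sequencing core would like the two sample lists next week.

My 18 prospective controls are defined only by a stain for reactive inorganic deposits. Perhaps half or more could hold metal in other forms, chiefly silver, blurring the expression contrast. That estimate is tentative, so I will check by mapping silver-107, mercury-201 and bismuth-209 by laser ablation ICP-MS in all 40, using adjacent sections and the same side, scored blind. Only double negatives become controls, labelled "metal undetected." Stain-only donors remain positive, because ablation misses sparse deposits. I will keep all four result combinations in the sample sheet.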